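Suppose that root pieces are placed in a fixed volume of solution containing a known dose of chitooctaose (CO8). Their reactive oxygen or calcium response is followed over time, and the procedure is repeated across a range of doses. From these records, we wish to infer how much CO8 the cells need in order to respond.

Cells respond to the concentration that survives root chitinases. With first-order breakdown, this is C(t) = dose × exp(−kt), where k = ln(2)/half-life. On Medicago roots the half-life can be about 10 minutes, so plotting against dose understates sensitivity. Bringing C(t) closer to the dose requires a smaller k throughout exposure. Hence, preincubate for 30 minutes with 1 mM acetazolamide, a chitinase inhibitor, and maintain that concentration alongside CO8. Relative to solvent controls, expect more reactive oxygen and earlier calcium oscillations at lower doses. Since some cleavage persists, the estimated sensitivity remains apparent.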